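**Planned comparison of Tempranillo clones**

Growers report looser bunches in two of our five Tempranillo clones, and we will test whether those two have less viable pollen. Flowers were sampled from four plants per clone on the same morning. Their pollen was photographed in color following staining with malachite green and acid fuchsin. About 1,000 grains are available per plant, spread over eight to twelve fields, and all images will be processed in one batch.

The outcome for each plant will be 100 × total green-channel objects / total red-channel objects. Each channel will receive its own threshold before we dilate, fill holes, erode, and apply a watershed.

Most importantly, each will also receive its own minimum area, derived from hand-labeled objects in all five clones. The red limit will retain the smallest aborted grains. The green limit will sit just short of the smallest genuine viable grain. Other size and shape limits will remain wide.

A common low limit is unsuitable because viable grains of certain genotypes carry small stained blobs, thought to be extruded cytoplasm. These enter only the green tally, so an affected clone with poor pollen could appear normal in all four plants.

The extent of this bias in our clones is unknown. We will therefore inspect raw images and overlays, review objects removed by raising the green limit, and check each clone against manual scoring. Manual scores will be substituted wherever size cannot distinguish blobs from grains. Clones will then be compared with plants as replicates, without inferring germination.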